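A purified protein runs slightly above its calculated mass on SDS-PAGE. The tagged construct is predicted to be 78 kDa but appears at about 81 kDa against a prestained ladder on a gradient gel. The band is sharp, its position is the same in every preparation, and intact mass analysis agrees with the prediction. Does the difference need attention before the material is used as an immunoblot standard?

No, it is fine to use. A 3 kDa difference at 78 kDa is about 4%, well within the normal error of SDS-PAGE. Prestained markers give only approximate sizes, and tags and amino acid composition also affect migration. The intact mass is the more reliable measurement, and it matches.

Record it as 78 kDa, migrating at about 81 kDa with that gel and ladder, and expect any untagged protein in your samples to run lower according to the size of the tag. For the first blot, a dilution series of roughly 0.5 to 50 ng should help you find the antibody's linear range. Make the dilutions in sample buffer to limit losses to the tube.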